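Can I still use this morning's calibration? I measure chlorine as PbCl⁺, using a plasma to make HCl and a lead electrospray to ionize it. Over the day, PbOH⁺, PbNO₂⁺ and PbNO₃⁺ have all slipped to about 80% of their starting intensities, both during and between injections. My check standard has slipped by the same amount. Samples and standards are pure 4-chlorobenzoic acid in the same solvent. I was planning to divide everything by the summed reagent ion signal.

Yes, go ahead. That ratio misleads when a matrix acid, such as phosphoric acid, converts lead reagent ions into others that probably still ionize HCl. The original ions then fall much further than the chlorine response does.

Your solutions contain only analyte and solvent, so there is no matrix to drive that conversion. A decline that persists between injections and affects the check standard equally is ordinary drift. Divide each PbCl⁺ area by its reagent ion sum, treat the calibration the same way, and keep running your check standard.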